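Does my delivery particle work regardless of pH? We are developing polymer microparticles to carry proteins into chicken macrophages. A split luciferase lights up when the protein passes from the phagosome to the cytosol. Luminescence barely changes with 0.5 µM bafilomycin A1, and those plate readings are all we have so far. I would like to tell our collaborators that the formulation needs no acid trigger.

Best answer: Tell them that it seems to work without strong acidification. Phagosomes can stay mildly acidic under bafilomycin, and a particle needing only that much would give exactly your readings. The evidence for this concern comes from mouse dendritic cells and is mixed between labs, so find out whether it applies to chicken macrophages.

Label some of your particles with pHrodo and track the internalised ones in live cells over the whole delivery period, with no treatment, vehicle or inhibitor. Subtract the initial fluorescence from every reading, then divide the inhibitor value by the vehicle value. Anything consistently above zero means that some acidification survived. To express it as pH, calibrate in defined buffers with ionophores.

Next, raise ammonium chloride just until the fluorescence stops climbing. Compare delivery under continuous base, bafilomycin and vehicle on one plate, including a control for effects on luciferase itself.

Delivery that withstands both treatments in demonstrably neutral phagosomes supports your claim, within detection limits. A drop with base alone could reflect a mild acid trigger, but swollen or rerouted compartments could produce it too.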